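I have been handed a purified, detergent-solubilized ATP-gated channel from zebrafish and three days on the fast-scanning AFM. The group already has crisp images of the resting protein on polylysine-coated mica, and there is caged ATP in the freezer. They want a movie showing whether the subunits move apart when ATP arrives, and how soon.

My first decision is the surface. Polylysine gives those crisp pictures by gripping the protein, but that grip may restrain the subunits, and the positive coating may bind ATP. A response that should take seconds could take minutes or never show. I will attach the channel weakly, let it wander, and recover detail by averaging.

I will cover freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. Then I will rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Calcium stays out because it can suppress the wider separation.

The protein gets about 30 minutes to adsorb, followed by a gentle rinse. I will adjust dilution and rinsing to leave at least ten separated particles per field. Next I will add 200 µM caged ATP in imaging buffer, shielded from light, having calibrated how much our flash releases. I will record a baseline and uncage while scanning at two frames per second, going faster only if noise allows.

Since particles will move, I must locate them in every frame, align their orientations and average about ten per time point. I will also inspect single particles and unsymmetrized averages, because forcing symmetry or picking only lobed particles would flatter the result. Lobes from one channel should travel together.

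My controls are UV alone, which should do nothing, and washout, which should reverse the change. If the response is sluggish, I will question the attachment before adding ATP.

This recipe rests on limited evidence from P2X4, with neither the mechanism nor KCl's own contribution established. I should therefore compare surfaces, including a supported bilayer, and keep the weakest attachment I can image. If the channel detaches or needs lipids, I will use the bilayer. Even clear separation will not prove that the pore dilates.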